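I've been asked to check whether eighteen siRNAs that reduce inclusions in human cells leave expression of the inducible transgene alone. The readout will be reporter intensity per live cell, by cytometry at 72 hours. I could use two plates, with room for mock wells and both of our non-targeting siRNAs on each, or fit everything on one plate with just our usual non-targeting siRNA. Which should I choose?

Unequal cell numbers would be most people's first concern, but intensity per live cell takes care of that.

What bothers me is that the compact layout defines normal by a single treated sample. If that treatment moves things the way the candidates do, I'll see only the leftover difference. I remember the sham operation in rat glaucoma work: a thread laid flat around the eye can eventually raise pressure itself, probably by tightening, so the real operation seems less damaging.

My sham is the non-targeting siRNA. In fly cells, a control dsRNA can lower reporter expression, possibly through one unintended target. I don't know that ours does, but siRNAs also silence partly matching transcripts, so it's worth suspecting. If it left 85% of the signal, allowing a further 10% drop would admit losses of nearly a quarter. I'd be keeping hits that just make less protein.

I'll use two plates, because matching the control means no effect only once the control is validated. I'll match siRNA doses, induce everything together, and compare each control with mock across independent transfections. If one alone is low, I'll replace it. If both are equally low, I'll suspect a general response to siRNA and keep them as the baseline. A hit must hold against both.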